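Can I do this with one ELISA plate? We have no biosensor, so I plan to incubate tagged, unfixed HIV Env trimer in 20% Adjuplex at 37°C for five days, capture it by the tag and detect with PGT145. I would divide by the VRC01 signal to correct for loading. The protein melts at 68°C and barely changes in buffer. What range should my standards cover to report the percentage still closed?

Cover everything down to the blank, and sample much earlier. Carbomer-lecithin adjuvants such as Adjuplex can leave an unfixed trimer with no detectable binding by day three, despite a high melting point. Saponin complexes are gentler, leaving about half at a week. Switching to plates will not change what happens in the tube.

VRC01 cannot serve as your loading control, because CD4-binding-site and apex signals fall together. You could end up dividing background by background and calling the trimer intact.

Stagger the incubations so that 0, 2, 6, 12, 24, 48 and 72 hour samples finish together. Include adjuvant blanks, and load late samples at the lowest practical dilution. For each antibody separately, calculate 100 × response at time t / untreated starting response, within the linear range.

Add an open-form antibody, reporting its response directly, and run a native gel. A cross-linked trimer that keeps binding in the same mixture would argue against simple assay interference.

These timings rest on limited interferometry and gel evidence, so establish your own ELISA detection limit.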